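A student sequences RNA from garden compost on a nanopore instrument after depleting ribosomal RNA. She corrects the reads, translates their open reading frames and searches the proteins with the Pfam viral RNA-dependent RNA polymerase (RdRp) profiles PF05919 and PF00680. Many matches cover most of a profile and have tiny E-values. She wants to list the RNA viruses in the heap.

Compost RNA includes bacterial and organellar transcripts encoding group II intron proteins, and such reverse transcriptase (RT) relatives have appeared in both profiles' source alignments.

**1. Do long, strong matches establish viral origin?**

No. A profile trained partly on RTs recognizes RTs, so tighter E-value or coverage limits cannot be trusted to exclude them.

**2. How should she sort the matches?**

She should build a tree from each source alignment and identify RdRp and RT groups using members of established function. If both occur, she builds a profile from each and calculates every hit's RdRp bit score minus its RT bit score. She keeps positive differences, leaving near ties unresolved. Known RdRps and RTs withheld from profile building show what counts as a near tie.

**3. Can she list every survivor?**

Not yet. She should exclude proteins with strong RT BLAST matches or RT-like PalmScan cores. She then needs at least two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp, although that cutoff is heuristic.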